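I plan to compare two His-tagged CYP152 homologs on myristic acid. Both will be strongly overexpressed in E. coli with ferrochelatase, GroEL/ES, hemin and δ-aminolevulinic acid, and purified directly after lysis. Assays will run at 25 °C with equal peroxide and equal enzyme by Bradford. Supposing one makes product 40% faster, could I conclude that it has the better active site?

Best answer: Your denominator counts protein, while your rate comes only from protein holding a cofactor. Whenever that fraction varies between samples, a difference in loading looks like a difference in catalysis.

CYP152s can remain 45-60% heme-free under your growth conditions, for reasons not established. That spread alone could produce most or all of your gap, flattering whichever homolog loads better. So the conclusion wouldn't follow.

Fill as many sites as you can, and then count them. Incubate each clarified lysate for 16 hours with 0.02 mg hemin per mg total protein, then centrifuge, purify on Ni-NTA and desalt. On the limited evidence available, occupancy should level off near 75%. Measure it by the pyridine hemochromagen assay, and because that also detects stray hemin, confirm that fatty acid shifts absorbance toward 390 nm. Then compare your homologs by turnover per heme.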